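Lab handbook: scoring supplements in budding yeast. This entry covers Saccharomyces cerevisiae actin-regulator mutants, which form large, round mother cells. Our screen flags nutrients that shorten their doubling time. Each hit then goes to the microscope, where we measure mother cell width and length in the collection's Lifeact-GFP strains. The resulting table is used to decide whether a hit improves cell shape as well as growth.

Score every hit in an untagged strain as well before entering "no shape effect". Lifeact can partly correct a mutant and conceal a supplement's benefit. Support for this comes from one fission yeast mutant, so check each of ours.

1. Grow wild type and mutant with and without both reporter and supplement, in at least three independent replicates. Record growth in those cultures, because rescue depends on conditions.
2. Stain with calcofluor and compare the untreated mutants first. A more normal shape with Lifeact indicates suppression. Neither similar doubling times nor persistently scattered patches rule it out.
3. Subtract treated from untreated width within each replicate. Report untagged rescue minus tagged rescue with a confidence interval, since this estimates how much was hidden.
4. Switch to untagged cells and phalloidin if baseline or response differs, because the tagged strain then misrepresents the mutant.
5. Delete an enzyme that degrades the hit and test growth across twofold dilutions. A higher required dose points to breakdown products, stronger rescue suggests the intact molecule, and no change settles nothing.
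6. Image that strain treated and untreated. Slower breakdown may expose a shape effect, but the deletion alone may also improve shape.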